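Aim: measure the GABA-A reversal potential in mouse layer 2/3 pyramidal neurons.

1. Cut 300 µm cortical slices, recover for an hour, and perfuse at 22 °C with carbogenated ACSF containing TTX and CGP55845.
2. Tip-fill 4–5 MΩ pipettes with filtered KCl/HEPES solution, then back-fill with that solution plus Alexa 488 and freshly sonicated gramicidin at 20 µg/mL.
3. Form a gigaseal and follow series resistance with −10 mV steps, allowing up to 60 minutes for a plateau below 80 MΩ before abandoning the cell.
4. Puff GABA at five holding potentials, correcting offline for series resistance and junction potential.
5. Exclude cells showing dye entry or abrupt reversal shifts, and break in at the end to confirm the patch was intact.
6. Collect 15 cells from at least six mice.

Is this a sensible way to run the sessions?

What matters most to me here is whether the recording leaves the cell's chloride undisturbed. Gramicidin pores pass monovalent cations and exclude chloride, so the KCl pipette should not load the neuron while the patch holds. An unnoticed rupture would drive the reversal towards zero, but dye exclusion, watching for abrupt shifts and the final break-in all address that. The high pipette chloride actually helps by making failure obvious.

I next wonder about getting access. Gramicidin at the tip can spoil sealing, which the clean tip-fill prevents. Fresh sonication and 20 µg/mL are reasonable, and an hour allows for slow perforation. A series resistance approaching 80 MΩ does matter, since 100 pA would produce roughly 8 mV of error. That error need not vanish at the GABA reversal, because holding current still flows. However, resistance is being tracked and corrected offline, and the usual correction using total current handles this. The junction potential is also accounted for.

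Could the puff measure something other than the intended conductance? CGP55845 removes the GABA-B potassium current that would pull the estimate negative, and TTX suppresses spike-driven input. Large responses can shift chloride, but ordinary brief, spaced puffs limit this, and nothing here implies prolonged application. Bicarbonate in the carbogenated solution makes the reversal somewhat more positive than the chloride equilibrium potential. That would bias a calculation of internal chloride, but it properly belongs in the GABA-A reversal you want.

Finally, chloride transport is slower at 22 °C, and slicing can injure superficial neurons. These features define the preparation and would matter if the value were treated as an in vivo figure, but no such comparison is proposed. Room temperature also helps long recordings remain stable.

I would go ahead as planned. I am fairly confident that the main risks of a misleading reversal potential are already controlled, and that the remaining risk is mostly slow sessions and discarded cells on the way to fifteen good recordings.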